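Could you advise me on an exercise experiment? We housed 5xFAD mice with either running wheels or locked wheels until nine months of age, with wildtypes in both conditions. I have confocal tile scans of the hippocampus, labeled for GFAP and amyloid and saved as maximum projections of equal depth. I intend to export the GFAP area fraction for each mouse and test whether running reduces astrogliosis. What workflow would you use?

I would measure how much GFAP lies in large clusters as well. A smaller area fraction could reflect calmer astrocytes at plaques, or GFAP loss between plaques with the clusters untouched. It can even make transgenics look less gliotic than wildtypes.

Begin by drawing the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare. Binarize the calibrated projections at a common threshold. Pass those very masks through ImageJ's Analyze Particles, leaving circularity unrestricted and skipping watershed and hole filling. Try 1400 µm² as the minimum size, but tune and lock it on pilot images, because projection merges overlapping cells.

Calculate 100 × Σ GFAP area / Σ region area for every animal, before and after filtering. Present both results for each region, as they may point opposite ways, and allow for litter and multiple testing.

Use your amyloid channel to verify that clusters surround plaques. If running alters plaque load, also divide clustered coverage by that load in the transgenics, remembering that the denominator alone can shift the ratio.

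Evidence for falling total coverage is limited and inconsistent, so check whether your own two readouts disagree.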